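Does a milligram of powder contain a milligram of the protein it is known for? Arginine-rich calf thymus histone is customarily treated as the protein H3, yet can consist mostly of related proteins that purify alongside it. Weighing therefore overstates the H3 dose and credits H3 with effects that others may cause.

Any measure that pools several contributions flatters the one it is named for, especially when that one is small.

**Worked case**

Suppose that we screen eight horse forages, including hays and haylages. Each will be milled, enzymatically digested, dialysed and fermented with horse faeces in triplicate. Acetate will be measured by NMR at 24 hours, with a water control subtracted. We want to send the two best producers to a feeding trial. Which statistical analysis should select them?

Any test would inherit the assumption that the whole excess has one origin. The final acetate is our powder, and newly made acetate is its H3. The remainder would be acetate from the forage, which the water control lacks. Dialysis can leave acids in food digests, so carryover is a reasonable suspicion here. A forage could win selection for what it brought, with excellent agreement among replicates.

Protein analysis can distinguish histones, but NMR cannot tell old acetate from new. Production must be established from each forage's own time zero. Sample every vessel immediately after inoculation, including digested, dialysed water controls, and check for starting differences. Calculate each vessel's change, then subtract the control's change. With a steady control, a hypothetical fall from 16 to 14 mM scores −2, while a rise from 3 to 11 mM scores +8. Run the analysis of variance on these changes, and select the forages from them.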